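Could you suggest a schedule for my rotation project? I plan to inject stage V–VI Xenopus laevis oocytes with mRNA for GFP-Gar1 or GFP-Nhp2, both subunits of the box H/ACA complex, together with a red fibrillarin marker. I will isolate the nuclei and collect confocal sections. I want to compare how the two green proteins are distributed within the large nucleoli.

Your tagged subunits are Gar1 and Nhp2, and both accumulate in oocyte nucleoli. The H/ACA proteins that cause trouble in full-grown oocytes are Dkc1 and Nop10, whose fusions get into the nucleus without visibly building up in nucleoli. You are imaging neither, so go ahead with oocytes.

On the first day, inject 10 nL of mRNA at 100 ng/μL. Keep the Gar1 and Nhp2 groups separate, and include the fibrillarin marker in each. That marker also joins oocyte nucleoli readily.

Allow 24–72 hours for expression, using the same interval for both groups. Then isolate the nuclei in oocyte Ringer's solution, OR2. If a bright nucleoplasm hides the nucleoli, leave the nuclei in OR2 for 20 minutes so that soluble protein escapes. Handle both groups alike to keep the images comparable.

Take sections through the middle of the nucleoli without saturating either channel. Draw intensity profiles across them, and compare the Gar1 and Nhp2 patterns using the red signal as your common reference.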